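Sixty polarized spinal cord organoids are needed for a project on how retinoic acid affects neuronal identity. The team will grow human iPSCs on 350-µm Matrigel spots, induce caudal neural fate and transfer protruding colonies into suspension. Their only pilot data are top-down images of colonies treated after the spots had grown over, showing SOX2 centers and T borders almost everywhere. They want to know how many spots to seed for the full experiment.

The number follows from the steps each colony must pass:

Spots needed = 60 ÷ (fraction that protrude × fraction of those that yield polarized organoids).

It is tempting to use the pilot's well-stained fraction for the first term. However, confinement usually produces that staining whatever the shape, while protrusion depends on coverage at induction. Spots that have grown over mostly form domes, so scaling up this pilot would probably leave few protrusions to pick.

Fix the timing before estimating either fraction. Seed aggregates, feed the following morning and check that afternoon. Begin 10 µM SB431542 plus 3 µM CHIR99021 once most spots are about half covered or more, with some Matrigel still bare. If they have filled, reseed more lightly. After three days of daily medium changes, count localized protrusions in confocal side views. Lift those colonies gently without enzymes, culture them singly in low-attachment wells with 20 ng/mL bFGF for six days, and count the polarized organoids. Put both measured fractions into the formula. Domes might also yield organoids, but the budget should not assume so.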